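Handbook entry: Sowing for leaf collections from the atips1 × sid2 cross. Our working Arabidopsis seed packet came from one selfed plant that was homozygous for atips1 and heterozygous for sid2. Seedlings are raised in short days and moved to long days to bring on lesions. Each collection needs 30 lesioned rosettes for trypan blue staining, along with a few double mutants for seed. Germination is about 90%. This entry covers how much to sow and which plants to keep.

Plan for only one plant in four to form lesions. Although sid2 is usually recessive, one defective copy prevents lesions in atips1. A sowing based on recessive suppression would supply about a third of the rosettes you need.

1. Induce some genotyped atips1/atips1 SID2/sid2 plants before the main sowing. Dominance depends on the trait and background, so it must be checked in this material. If they stay clean, suspect dominant suppression.

2. Grow a pilot tray of the family beside atips1 single mutants, matching light, day length and age at transfer. Plants induced later form fewer lesions, which can resemble suppression.

3. Test the pilot counts against both 3:1 and 1:3, and genotype plants from each class. When the controls reliably form lesions, a large clean class points toward suppressed heterozygotes and should not be dismissed as escapes.

4. Calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. Heterozygotes make up half the family, so their response moves p from 0.75 to 0.25. Use 0.25 unless your pilot shows otherwise.

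5. Choose N so that Np − 2√(Np(1−p)) is at least 30, which gives about 97.5% confidence. Growing 120 plants meets the target only on average, whereas 168 provides the margin. Sow 187 seeds to allow for germination.

6. Genotype every clean plant kept for seed. Only a third will be double homozygotes, and the others will produce some lesioned offspring. As a check, lesioned plants should have two functional SID2 copies.

The evidence for dominance rests on one allele combination. Repeat step 1 if you change alleles, use another lesion mutant or strengthen induction, and do not carry these ratios over to NahG crosses.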